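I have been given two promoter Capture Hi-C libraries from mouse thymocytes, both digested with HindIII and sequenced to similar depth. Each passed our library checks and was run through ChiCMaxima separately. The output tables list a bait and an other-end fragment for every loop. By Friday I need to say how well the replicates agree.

Sparse sampling moves peaks between fragments, so simply joining these tables would understate reproducibility. I expect under 10% exact agreement. GOTHiC might reach half, without necessarily finding better loops.

I'll measure how far each call lies from its nearest same-bait counterpart in the other library, then pick a tolerance from those distances, starting at 20 kb. I'll report exact and tolerant matches as fractions of each library's calls. The looser rule raises agreement but cannot single out enhancers. Since experience varies between labs, I'll overlay bait profiles to check that the peaks are shared.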